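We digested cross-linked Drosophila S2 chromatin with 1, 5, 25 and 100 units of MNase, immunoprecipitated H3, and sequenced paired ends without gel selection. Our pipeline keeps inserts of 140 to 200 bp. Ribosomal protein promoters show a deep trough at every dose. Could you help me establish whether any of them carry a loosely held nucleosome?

Your 140 bp cutoff discards the evidence. Even one unit can cut fragile nucleosomes internally, so occupied promoters look empty. Including all sizes will not help, because intact nucleosomes swamp the short pieces.

Extract fragments under 140 bp from each digest and express coverage per million fragments of that class in that digest. Look in the one-unit track for peaks inside your troughs, then confirm that they fade toward 100 units. Since you pulled down H3, such peaks support a fragile histone-containing particle, although they do not measure its absolute occupancy.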